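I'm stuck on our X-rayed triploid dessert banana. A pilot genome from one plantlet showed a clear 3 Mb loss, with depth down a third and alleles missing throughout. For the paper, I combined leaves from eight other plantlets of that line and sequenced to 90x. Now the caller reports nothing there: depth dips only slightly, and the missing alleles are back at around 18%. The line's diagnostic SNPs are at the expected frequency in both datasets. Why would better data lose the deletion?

Your line is most likely chimeric, and pooling diluted the deletion. X-rays hit individual cells in a shoot tip, so plantlets multiplied from it can be fully deleted, undeleted or mixed. Your pilot happened to be fully deleted, or nearly so, in the tissue you sampled. The diagnostic SNPs argue against a mix-up, but plantlets can share point markers and still carry different large deletions.

Alleles unique to the affected copy should be at 33% in normal triploid tissue and zero in deleted tissue. Your 18% implies that about 55% of the pooled DNA came from deleted cells. That predicts a depth drop of only about 19%, or a copy number near 2.45, which a caller expecting whole copies can miss. Check this by plotting depth in 100 kb bins, ideally against the unirradiated parent, alongside those allele frequencies. Both should shift at the pilot's boundaries.

Either four or five of the eight plantlets carry the deletion throughout, or individual plantlets are themselves mixed, in sectors or cell layers. To tell which, extract each separately, with the pilot DNA and parent as controls, and genotype three or four of the lost SNPs by amplicon sequencing or KASP. A split between zero and 33% means the plantlets have sorted into two types, while intermediate values mean they are still chimeric. If the pilot reads reveal a breakpoint, junction PCR is a cheap carrier screen, though it won't distinguish solid from mixed plants. Sample two leaves and a root from any you plan to keep, since one leaf can miss a sector, and roots can show complete loss while leaves retain some intact cells.

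Propagate from the uniformly deleted plants, including the pilot if it survives and passes that check. If all are mixed, take them through three or four more subcultures, tracking and retesting individual shoots. Regeneration from embryogenic cells is the slower fallback for a stable layer chimera.

For the paper, sequence one verified plant and keep the pool as evidence of chimerism. Genotype a few dozen plantlets to estimate how common the deletion is. If you sequence more, compare each separately with the parent, because keeping only shared calls can discard even the line's commonest deletion. Save that agreement filter for the diagnostic SNPs. Recheck any phenotypes plant by plant, because line averages may be diluted too.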